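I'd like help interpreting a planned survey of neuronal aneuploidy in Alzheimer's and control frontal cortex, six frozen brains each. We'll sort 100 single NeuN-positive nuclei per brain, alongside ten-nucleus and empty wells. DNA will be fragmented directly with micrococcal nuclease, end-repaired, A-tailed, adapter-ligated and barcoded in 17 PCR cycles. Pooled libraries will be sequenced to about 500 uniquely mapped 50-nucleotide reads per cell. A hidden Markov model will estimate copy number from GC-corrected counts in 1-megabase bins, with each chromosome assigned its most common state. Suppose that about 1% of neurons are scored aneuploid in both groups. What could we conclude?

The key question is whether an aneuploid nucleus would be recognised at this depth. Spreading 500 reads over roughly 3,000 bins gives about 0.17 reads per bin, so most bins will be empty at any copy number. Pooling across a chromosome helps only so far. Chromosome 21 would receive roughly six or seven reads, with a Poisson standard deviation of about 2.5, and a trisomy would add only three. Even chromosome 1 would receive only about 40 reads, against 60 for a trisomy, a separation of roughly three standard deviations before library losses and amplification bias add noise.

A hidden Markov model cannot recover the missing information. If it favours staying in the disomic state, it will call most true gains and many losses normal. If you loosen it, chance fluctuations across all the chromosomes will generate false calls. Either setting could give similar rates in both groups, whatever the biology. Empty wells check contamination, and ten-nucleus wells average out individual aneuploidies, so neither establishes sensitivity.

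You could not conclude that about 1% of neurons are aneuploid, or that Alzheimer's and control cortex are alike. The figure would largely reflect the caller's behaviour on sparse data, and a severalfold excess, especially of trisomy 21, could be missed. Aim for at least tens of thousands, and preferably a few hundred thousand, unique nonduplicate reads per nucleus, checking that the libraries are complex enough to supply them. Run known trisomy 21 nuclei through the same workflow to measure sensitivity, and check that the single X in male nuclei is called correctly.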